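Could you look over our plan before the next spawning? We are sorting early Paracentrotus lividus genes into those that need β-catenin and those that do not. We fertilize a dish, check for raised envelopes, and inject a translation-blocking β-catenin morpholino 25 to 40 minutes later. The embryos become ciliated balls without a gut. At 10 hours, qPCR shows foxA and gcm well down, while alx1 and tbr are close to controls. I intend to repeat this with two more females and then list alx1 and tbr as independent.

Change the injection time before repeating anything. You need to inject unfertilized eggs.

Fertilization sets off a burst of β-catenin translation, and a morpholino cannot remove protein already made. In your species, about 20 minutes of production is enough to activate skeletogenic genes at roughly control qPCR levels. Both alx1 and tbr need β-catenin, but your embryos had made enough before the needle arrived. Endoderm and non-skeletogenic mesoderm require hours of production, which explains the missing gut and the drop in foxA and gcm. More females would simply reproduce that misleading contrast.

1. Divide each female's eggs into four groups. Inject one with the morpholino before adding sperm, inject another on your present schedule, give a third a control morpholino, and leave the fourth uninjected. Match doses and temperature.
2. Confirm that the morpholino silences a reporter bearing its target site. Appearance cannot establish an early enough block, because both schedules animalize embryos.
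3. Collect at late blastula and mesenchyme blastula, around 10 and 15 hours, to distinguish activation from maintenance.
4. Measure alx1, tbr and sm50 alongside foxA and gcm. The last two should fall more than twofold in both knockdowns.
5. Stain for tbr by in situ hybridization. After the later injection, look for fewer, patchy positive cells that stay in the epithelium, a defect that pooled RNA can hide.
6. Classify genes using the egg injection. A gene lost there but retained after zygote injection depends on β-catenin and needs only brief production. Expect that outcome for alx1 and tbr.

Treat the 20 minutes as approximate. It rests on lightly replicated work with light-released morpholino, and applying it to direct injection is an inference that your sibling groups will check. A value within twofold of controls can also conceal a modest reduction.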